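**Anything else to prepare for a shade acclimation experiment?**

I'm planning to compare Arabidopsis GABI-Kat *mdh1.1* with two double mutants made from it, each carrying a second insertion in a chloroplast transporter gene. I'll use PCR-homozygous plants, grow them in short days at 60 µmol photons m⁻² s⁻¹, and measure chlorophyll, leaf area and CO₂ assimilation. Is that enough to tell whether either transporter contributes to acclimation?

Check the DNA surrounding the *mdh1.1* insertion in all three lines, and confirm your key result with an independent allele.

Lines from this stock can differ by an inverted duplication next to the T-DNA, around 140 kb long and covering dozens of genes. Insertion PCR doesn't detect it, and plants with and without it look alike in long days at 120 µmol photons m⁻² s⁻¹. Under your planned regime, it is associated with considerably smaller, paler plants, which you could easily read as failed acclimation. The evidence doesn't extend past this one allele, so the odds for your other insertions are unknown.

I would work in this order.

1. Put the parental stock and wild type side by side in your shade conditions, and score plants one at a time after 40 days. This stock can give both normal and small, yellowish plants, though that is a visual impression with no frequency attached. Two classes would be informative. Carry on even if you see only one, because looks may not pick out carriers reliably.

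2. Obtain long reads from each line going into the experiment. Assemble the insertion locus and plot depth along both sides, looking for extra junctions and a stretch of raised coverage. Spend your money here, and don't economize by sequencing only the parent. The stock might contain both versions, or the duplication might get lost during breeding. Either way, one clean genome doesn't certify its relatives.

3. Recreate the most interesting double with *mdh1.2* and repeat the measurements. Sequencing can't say what causes a phenotype, while this tests whether yours depends on the original stock. It won't pinpoint a hidden lesion, since the rest of the background changes too.

Keep using PCR to track the crosses. If the lines have the same flanks, are free of additional rearrangements, and show an effect that *mdh1.2* reproduces, go ahead with the comparison. Otherwise, select or build new lines before crediting a transporter.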